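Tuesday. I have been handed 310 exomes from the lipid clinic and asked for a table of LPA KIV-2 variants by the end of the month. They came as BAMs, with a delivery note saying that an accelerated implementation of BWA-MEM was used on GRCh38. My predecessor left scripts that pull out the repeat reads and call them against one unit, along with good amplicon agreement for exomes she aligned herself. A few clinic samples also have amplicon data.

My first thought is that the delivered alignment hardly matters, since her scripts realign the reads anyway. But they realign only what they pull out. If the provider put a KIV-2 read on a neighboring kringle, I will never see it. If it put a neighbor's read inside KIV-2, I may call the differences as variants. Her accuracy therefore belongs to her whole pipeline, including the first mapping, and a shared algorithm and genome build do not establish that I have it.

I need her exact BWA version, options, and reference file. I will group each full BAM by read name, write paired FASTQ, and remap everything genome-wide. Converting only LPA would preserve part of the provider's selection. After that come strict extraction with multimappers retained, the region appropriate to each person's KIV-2B status, and single-unit calling.

There is little evidence about which upstream differences matter, so I will run the amplicon samples both ways and score them. Only matching calls would justify using the delivered BAMs. I am booking cluster time today.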